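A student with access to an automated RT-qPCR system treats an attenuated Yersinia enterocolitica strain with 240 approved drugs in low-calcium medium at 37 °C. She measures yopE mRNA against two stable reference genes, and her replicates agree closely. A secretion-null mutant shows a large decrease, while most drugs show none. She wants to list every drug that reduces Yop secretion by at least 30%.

Question 1. Can she exclude drugs that leave the transcript unchanged?

Answer. She cannot. Blocking secretion lowers yop mRNA through feedback that apparently requires about 70% inhibition or more. A drug giving 30–50% may leave mRNA untouched, so neither precise qPCR nor a smaller fold-change cutoff is likely to reveal it.

Question 2. How should she build her list?

Answer. She should assay supernatants for all 240 drugs, for example using a YopM–β-lactamase fusion and nitrocefin. With A as density-adjusted absorbance at 490 nm, inhibition equals 1 − (A_drug − A_null)/(A_vehicle − A_null). Replicates must be tight enough to resolve 30%. She should retain reproducible hits regardless of mRNA, eliminate toxic drugs and β-lactamase inhibitors, and verify native secreted proteins on gels.

Question 3. What would justify using qPCR as the first filter?

Answer. It would suffice if she wanted only strong or transcriptional inhibitors, or if it proved sensitive to partial blocks. The threshold is based on sparse evidence, so she can check by titrating known inhibitors, including a partial one, and plotting mRNA against secretion on gels.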